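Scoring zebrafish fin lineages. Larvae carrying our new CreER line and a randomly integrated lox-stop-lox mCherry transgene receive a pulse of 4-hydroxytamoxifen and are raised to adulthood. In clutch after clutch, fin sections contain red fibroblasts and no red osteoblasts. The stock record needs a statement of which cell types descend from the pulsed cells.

A cell turns red only if its lineage recombined and it still expresses the reporter. An insertion that is inactive in osteoblasts would hide them in every clutch.

1. Examine adult fins carrying a germline-recombined copy of this reporter. Every osteoblast then has the switched allele, so dark ones reveal a detection failure.
2. Repeat the identical pulse with a reporter inserted elsewhere, because it may reveal descendants the first one misses.
3. Record osteoblasts as excluded only if reporters able to display them still leave them unlabeled.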